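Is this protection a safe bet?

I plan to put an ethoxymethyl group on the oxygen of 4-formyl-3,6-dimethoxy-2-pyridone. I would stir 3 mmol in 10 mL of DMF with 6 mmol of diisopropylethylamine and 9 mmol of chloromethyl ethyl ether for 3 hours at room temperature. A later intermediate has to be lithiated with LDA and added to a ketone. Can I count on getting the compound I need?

Best answer: Yes, those conditions are established for your exact aldehyde. They favour oxygen over nitrogen by about 4:1, so expect some N-isomer and roughly 70% isolated O-ether.

Don't let anyone talk you into the textbook silver carbonate in benzene. With this pyridone and this chloride it gives only the N-isomer, whose quinolylmethyl derivative fails in the LDA addition to a Mannich base ketone.

Run it as written in a hood, since the chloride is a volatile carcinogen. Separate on silica with 9:1 hexanes/ethyl acetate and take only the O-ether forward.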